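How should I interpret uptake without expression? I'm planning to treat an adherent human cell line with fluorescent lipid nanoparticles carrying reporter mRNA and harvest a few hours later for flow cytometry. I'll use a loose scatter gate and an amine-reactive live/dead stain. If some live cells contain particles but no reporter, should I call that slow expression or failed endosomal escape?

Establish that they are intact before choosing either. In trypsinised HeLa cells, MC3 particles produce a membrane-damaged population, up to about 40% of the sample, with nearly normal uptake and almost no reporter at four hours. The attached culture looks fine. eFluor 450 stains only about half of these cells, whereas propidium iodide (PI) with Annexin V stains them all, conceivably because the reagents differ in how readily they enter. Your line and dye could have the same problem.

Back-gate your particle-positive, reporter-negative "live" cells and look for a low-forward-scatter cluster, comparing with untreated cells. Then split a sample between your dye and PI/Annexin V. For the latter, incubate unfixed cells in 100 µL of binding buffer with 5 µg/mL PI and titrated Annexin V for 15–30 minutes, dark and at room temperature. Add 400 µL of buffer and run unwashed. Parallel wells with unlabelled particles and non-fluorescent cargo solve spectral clashes.

With no extra cluster and matching stains, carry on. Otherwise, report the damaged cells separately and start your interpretation from stain-negative cells in the main cluster.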